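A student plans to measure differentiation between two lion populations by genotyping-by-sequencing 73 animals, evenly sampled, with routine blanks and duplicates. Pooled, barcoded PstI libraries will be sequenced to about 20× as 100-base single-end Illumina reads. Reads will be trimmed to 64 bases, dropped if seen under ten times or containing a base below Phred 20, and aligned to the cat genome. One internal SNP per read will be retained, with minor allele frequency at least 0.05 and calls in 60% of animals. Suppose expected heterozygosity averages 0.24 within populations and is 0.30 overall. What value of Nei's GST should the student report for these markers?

Nei's GST is the share of total expected heterozygosity that lies between populations, so GST = (HT − HS)/HT, with HT = 0.30 and HS = 0.24.

Could sequencing errors have supplied enough false SNPs to distort those values? Phred 20 corresponds to a 1% error rate, and most retained bases will be considerably better. Random errors are scattered across positions and alternative bases, so they mostly produce rare sequences that the ten-read threshold removes. A survivor would also have to reach a frequency of 0.05, which means at least five allele copies with 44 lions called, or eight with all 73. At about 20× coverage, an occasional wrong read will seldom produce even one false genotype, let alone the same one in several animals. Errors should therefore account for too few markers to move the averages appreciably.

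The calculation is (0.30 − 0.24)/0.30 = 0.06/0.30, meaning that 20% of the diversity at these markers lies between the populations. The student should report **GST = 0.20**.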